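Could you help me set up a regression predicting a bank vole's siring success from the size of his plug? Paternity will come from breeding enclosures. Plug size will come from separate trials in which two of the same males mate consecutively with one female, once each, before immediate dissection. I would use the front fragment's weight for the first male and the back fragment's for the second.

Fix the predictor first, because two fragments need not represent two males. A split mixed plug has both males' protein by the cervix and only the second's at the back. The deposits may bond and then snap away from their junction, or the later male's protein may simply soak into the earlier plug. Whole plugs can also be mixed.

I suggest isotope-labelling one male per pair, checking origin by mass spectrometry, and dropping mixed plugs from individual weights. Verify that seminal vesicle mass tracks single-mating plug weight, then regress siring success on gland mass.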